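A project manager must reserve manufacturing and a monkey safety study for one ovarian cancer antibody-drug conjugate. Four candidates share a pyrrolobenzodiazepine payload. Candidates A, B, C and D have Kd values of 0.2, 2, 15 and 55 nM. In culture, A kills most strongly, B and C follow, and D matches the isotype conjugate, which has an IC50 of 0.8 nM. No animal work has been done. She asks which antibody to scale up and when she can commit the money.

**Question 1. Can she commit to A today?**

She should wait, because the order depends on a lead that these data cannot identify. At the concentration where the isotype kills half the cells, approximate target occupancy is 0.8/(0.8 + Kd). That is 80% for A and under 2% for D, ignoring avidity. Nonspecific killing therefore hides whatever D can do. In a solid tumor, D may spread farther from vessels and escape some target-mediated clearance. Merely removing it for failing to beat isotype could send the budget to an inferior molecule.

**Question 2. What work must come before the order?**

First, confirm internalization, conjugate quality and specific cell binding after conjugation, titrating well above each Kd. Keep everything that passes, or a spread of affinities and epitopes if all four will not fit. Treat viability results, including antigen-negative and isotype controls, as a description of payload sensitivity and background.

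Next, run xenografts with equimolar dosing, matched drug loading and an isotype conjugate group. Reduce doses roughly threefold until differences emerge, and measure tumors for six to seven weeks. This step matters most, since a high dose or an early finish can produce a false tie.

Alongside it, stain tumors for human IgG at 24 to 72 hours and sample blood for three weeks or longer, because clearance differences may appear only after the first week.

**Question 3. When should she release the money, and for which candidate?**

She should release it after the regrowth readout, for the tolerable conjugate that holds tumors down longest at low doses. D is not guaranteed to win, as support for moderate affinity is limited and establishes no ideal Kd. She should also reserve funds for a payload change. Mice may lack the epitope, and a conjugate that succeeds in them can still be too toxic in monkeys.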